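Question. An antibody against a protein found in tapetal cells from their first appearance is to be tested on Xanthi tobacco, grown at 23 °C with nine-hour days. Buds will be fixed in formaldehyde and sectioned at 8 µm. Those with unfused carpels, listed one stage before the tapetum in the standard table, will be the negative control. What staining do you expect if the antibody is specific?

Model answer. The control is chosen by looking at one organ but must lack a tissue in another. A feature that changes slowly can persist through several steps of development elsewhere, however neatly a table pairs them.

Here the carpels are still open when the inner tapetum forms, about two days before their tips fuse. I therefore expect staining in many control anthers, and a good antibody could be rejected as nonspecific.

Unfused carpels do not identify an anther stage. I would score carpel fusion, inner tapetum and outer tapetum separately in each bud, then order the buds by pistil length measured in sections. Since the inner layer is evident by about 0.6 mm, I would seek controls among smaller buds whose carpels are just arching, accepting only those with no tapetum in adjacent sections.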